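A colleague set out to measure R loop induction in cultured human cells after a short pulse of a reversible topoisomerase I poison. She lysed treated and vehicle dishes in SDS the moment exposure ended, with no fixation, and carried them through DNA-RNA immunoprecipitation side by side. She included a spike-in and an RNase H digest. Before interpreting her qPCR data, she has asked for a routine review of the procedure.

Stopping everything at once with detergent is standard practice, but after this drug it can conceal the increase being sought. Enzyme denatured in mid-reaction never closes its nick, and hybrids nearby apparently come undone during extraction. Side-by-side processing offers no protection, because the nicks arise mostly in treated cells. RNase H establishes only that the surviving signal is hybrid, while the spike-in tracks only later handling. A flat ratio would therefore be inconclusive, and a positive one may be too small.

She should repeat the experiment with a pause for religation. After the pulse, each dish gets a PBS rinse and 15 minutes in warm, drug-free medium at 37°C, followed by scraping in room-temperature SDS/proteinase K. She can then divide target percent input by spike-in percent input and take the treated-to-vehicle ratio.

The explanation is inferred, so an independent check is worthwhile. She could crosslink cells at the end of exposure and perform R-ChIP with catalytically inactive RNase H1. A gain present there and in the repeat, but absent from her original samples, would point to extraction loss.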